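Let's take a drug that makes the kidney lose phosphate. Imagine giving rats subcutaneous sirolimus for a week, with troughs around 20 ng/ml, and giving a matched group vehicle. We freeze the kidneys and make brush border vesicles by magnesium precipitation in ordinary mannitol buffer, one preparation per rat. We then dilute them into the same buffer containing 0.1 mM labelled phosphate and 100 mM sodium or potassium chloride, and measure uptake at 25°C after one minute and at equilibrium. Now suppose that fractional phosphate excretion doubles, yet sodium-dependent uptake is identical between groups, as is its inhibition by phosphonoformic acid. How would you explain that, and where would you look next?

A phosphate transporter in the treated rat spends a week in a cell with mTOR inhibited, and is either kept in the brush border or withdrawn and degraded. Freezing stops that traffic, and cold homogenisation removes the machinery needed to resume it. Transporter number should therefore survive preparation. On dilution, however, the transporter meets a sodium gradient supplied by the experimenter, with no cytosol or basolateral membrane behind it.

It also loses most of the drug during the washes, which could conceal a direct, reversible block. Yet 20 ng/ml is only about 22 nM in whole blood, mostly held in red cells or on proteins. Little is filtered, and intracellular drug is largely bound to FKBP12. Direct inhibition would require an unexpected, very high affinity for the transporter, so washout is an unlikely explanation.

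Sensitivity deserves more attention. If fractional excretion rises from an illustrative 10 to 20 per cent, reabsorption falls only from 90 to 80 per cent, about a ninth. By one minute, the vesicle's sodium gradient is also fading, which compresses rate differences. A large loss of transporters should still show, but a small or segment-restricted one might not.

The likeliest reading is that apical sodium-phosphate transport capacity is essentially preserved, with unchanged phosphonoformate inhibition supporting this, and that the phosphaturia arises from something the vesicles leave behind. Candidates include the cell's sodium gradient and membrane potential, basolateral phosphate exit, and phosphate load. The next step is to measure plasma phosphate, GFR and TmP/GFR, since low plasma phosphate with a reduced threshold would confirm a renal leak. PTH, FGF23, urinary glucose, amino acids and small proteins would help distinguish hormonal effects from general proximal dysfunction. Initial-rate uptake and NaPi-IIa and IIc staining would check for subtle apical changes, followed by Na/K-ATPase activity and XPR1-dependent efflux in intact tubules.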